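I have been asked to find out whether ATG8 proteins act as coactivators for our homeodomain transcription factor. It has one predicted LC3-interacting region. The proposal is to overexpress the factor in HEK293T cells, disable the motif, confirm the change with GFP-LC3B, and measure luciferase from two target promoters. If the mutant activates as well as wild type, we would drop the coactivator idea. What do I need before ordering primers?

I should build two mutants and test each against all six ATG8 paralogs before interpreting any luciferase. With the motif's aromatic residue as position 0, one gets alanines at 0 and +3. The other loses the ten residues from −1 through +8.

My reason is LMX1B. When it is overexpressed in human cells, its alanine mutant pulls down poorly with LC3B and GABARAP-L2, yet keeps nearly normal binding to the remaining four and drives transcription about as well as wild type. Its deletion weakens all six interactions and lowers reporter activity, probably because contacts in the C-terminal flank are lost too. If our factor is similar, the proposal would have us abandon the idea without testing it. I can't assume it is similar, since the matching alanines in LMX1A don't even reduce LC3B binding.

So I need three versions of the factor against seven baits: GFP alone and GFP fusions of LC3A, LC3B, LC3C, GABARAP, GABARAP-L1 and GABARAP-L2. That makes 21 pull-downs per round. I'll run 5% inputs, blot p62 to show that the baits work, correct each band for input and captured bait, and repeat with fresh transfections.

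A mutant qualifies only if binding drops sharply for every paralog that wild type binds. If both qualify, I'll take the alanine mutant as the smaller change. If neither does, I'll hunt for another site, and normal luciferase won't count as independence from ATG8.

Should the deletion activate poorly, I'll need its protein level, nuclear localization and DNA binding. Normal results would support coactivation, although I might still have cut into something needed for activation itself. Depleting LC3B or GABARAP-L1 and measuring wild-type activity is worth adding as a separate line of evidence.

I'll order primers for both mutants today and hold the reporters until the binding panel is finished.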